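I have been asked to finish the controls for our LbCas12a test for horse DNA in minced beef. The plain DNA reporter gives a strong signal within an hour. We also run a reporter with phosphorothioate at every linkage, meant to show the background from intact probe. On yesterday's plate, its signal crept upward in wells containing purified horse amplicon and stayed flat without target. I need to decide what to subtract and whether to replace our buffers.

I should replace that control with one carrying locked nucleic acid (LNA) at every nucleotide. Activated LbCas12a still cuts fully phosphorothioate strands, and a rise that requires target points to Cas12a itself. Subtracting it would remove real signal, and fresh buffers would not help. Full 2′-O-methyl also gets cut, while partial LNA merely slows cleavage or moves it.

The evidence is thin and other labs' results are mixed, so I will test the replacement. I will combine 50 nM enzyme, 50 nM guide and 20 nM amplicon at 37 °C, then follow 200 nM LNA and DNA reporters separately for two hours, alongside no-target wells.

My cleaved fraction is (F − F0)/(Fmax − F0), where F is the signal with target, F0 is that reporter without target, and Fmax is equimolar, fully digested DNA with matching labels. I need zero within noise while DNA climbs.

Then I will repeat with 500 nM reporter, stop timed aliquots at 65 °C for 10 minutes, and require only full-length material on a 20 percent polyacrylamide, 8 M urea gel.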